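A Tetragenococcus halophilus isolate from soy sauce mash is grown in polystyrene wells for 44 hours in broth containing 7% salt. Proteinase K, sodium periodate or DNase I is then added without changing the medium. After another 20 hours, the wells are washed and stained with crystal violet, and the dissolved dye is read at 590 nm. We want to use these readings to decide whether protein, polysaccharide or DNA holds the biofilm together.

Compare each treatment with its complete buffer control, allow for a change in either direction, and measure biomass independently wherever staining rises. The reason follows from how the signal forms.

Washing leaves biomass M, which binds q units of dye per unit biomass. With a cell-free blank B and an optical constant k, absorbance is A ≈ B + kMq. For treated wells t and controls c, this gives:

R = (At − Bt) / (Ac − Bc) ≈ (Mt/Mc) × (qt/qc).

Reading R as the fraction remaining therefore assumes that q is unchanged. Protease or periodate may instead loosen a layer without detaching it, raising q and pushing R above one. That mechanism is unproven, so estimate Mt/Mc from attached cell counts. More stain with no more biomass points to altered dye binding, and does not show that the target is absent.

Cutting the scaffold lowers M, so an R below one supports a role in retaining or building biomass. DNase alone may give that result, because DNA can be structural at this age and salty spent broth need not stop the enzyme. If R is near one, verify reagent activity in that broth before concluding anything.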